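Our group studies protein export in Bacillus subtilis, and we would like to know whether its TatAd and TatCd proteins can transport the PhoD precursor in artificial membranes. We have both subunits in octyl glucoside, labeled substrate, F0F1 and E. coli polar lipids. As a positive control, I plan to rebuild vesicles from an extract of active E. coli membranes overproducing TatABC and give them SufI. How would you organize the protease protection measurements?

Protection in rebuilt E. coli Tat vesicles depends on a glycolipid, MPIase, that is poorly recovered from detergent extracts. Your positive control will therefore probably fail unless you add it back, however active the original membranes were. That finding comes from one laboratory and is untested for Bacillus Tat, so establish the control first.

1. Obtain purified E. coli MPIase. Leave cdsA under native regulation in your E. coli source strain, so that MPIase can rise along with TatABC.
2. For each batch, sonicate 13 mg of lipids at 20 mg/mL in 50 mM HEPES-KOH (pH 7.5) and 1 mM dithiothreitol. Give them 15 minutes on ice in 5% octyl glucoside, then 30 minutes at 4°C with 200 mg of Bio-Beads SM-2.
3. Introduce 1 µM F0F1 and titrated amounts of either extract or Bacillus subunits. After at least three hours of mixing at 4°C, discard the beads and pellet at 170,000 × g for one hour.
4. Split each batch. Give one half donor liposomes containing MPIase and dioleoylglycerol, and the other half donors containing only dioleoylglycerol as additive. Donor content equals the target divided by the donor's phospholipid share, so 5% each in a 4:1 mixture requires 25%.
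5. Fuse through three freeze, thaw and sonication cycles, and pass through 0.4 µm pores.
6. Supply the matching precursor, 1 mM ATP, 1 mM MgSO4 and ATP regeneration for 45 minutes at 37°C. Follow with proteinase K (0.5 mg/mL, 20 minutes, 25°C) and trichloroacetic acid.
7. Report protected substrate over input, corrected for loading. Include uncleaved protein, since processing may be absent.

Accept a signal only if omitting Tat or F0F1, uncoupling, using a twin-lysine signal, or digesting in detergent each abolishes it. If SufI enters but PhoD never does, the Bacillus result remains inconclusive, because that system may need something from its own membrane.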